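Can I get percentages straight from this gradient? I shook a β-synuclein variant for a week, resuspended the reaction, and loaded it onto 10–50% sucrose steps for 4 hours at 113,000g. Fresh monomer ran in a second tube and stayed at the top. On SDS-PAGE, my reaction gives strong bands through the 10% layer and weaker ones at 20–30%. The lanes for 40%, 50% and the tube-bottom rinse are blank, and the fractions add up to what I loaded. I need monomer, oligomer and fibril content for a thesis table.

Your blank lanes at 40%, 50% and the tube bottom settle this, especially with the whole load accounted for. Yes, use the gradient as it stands.

Trouble arises when protein reaches those dense layers. Dense synuclein oligomers can end up beside fibrils there, so calling the whole band fibrillar inflates the fibril figure. Such samples need their fibrils pelleted and quantified first, at 100,000g for 30 minutes in buffer without sucrose, after which the supernatant goes on the gradient. You have no dense material to divide, so that spin would add nothing.

Multiply each fraction's concentration, from densitometry in the linear range, by its volume. Add the amounts in the zone occupied by your fresh monomer, divide by the total recovered, and multiply by 100. That is your monomer percentage. The remainder, at 20–30% sucrose, is light oligomer. Enter fibrils as not detected.

In the table legend, say that the classes are defined by sedimentation, since small or unstable oligomers may be counted with the monomer.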